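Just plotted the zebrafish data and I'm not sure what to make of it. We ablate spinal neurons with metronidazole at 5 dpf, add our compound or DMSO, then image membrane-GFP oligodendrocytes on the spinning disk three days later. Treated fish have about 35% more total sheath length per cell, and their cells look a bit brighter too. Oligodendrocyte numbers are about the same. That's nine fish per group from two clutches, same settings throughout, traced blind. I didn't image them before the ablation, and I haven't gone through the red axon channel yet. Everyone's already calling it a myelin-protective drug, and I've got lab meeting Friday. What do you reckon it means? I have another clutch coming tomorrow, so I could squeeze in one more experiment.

It's promising, but it doesn't show protection yet. The compound could be promoting sheath growth, which is rapid at this age, or leaving more axons alive, possibly by weakening the ablation. Brighter GFP could also make faint sheaths easier to trace, even blind. In mouse cortex, sheaths that lose their axons can become bright pieces joined by dim membrane that confocal can miss. If that holds in fish, your dimmer controls could measure falsely short.

Before Friday, I'd check these:

- Go through the red channel first. More surviving axons in treated fish would point toward neuroprotection, regrowth or weaker ablation.
- Dim the treated images to match control signal and noise, then retrace a subset blind. If the difference shrinks, visibility is contributing.
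- Separate sheath number from individual sheath length, using fish averages, and see whether both clutches agree. Count faintly connected pieces as one sheath.

Use tomorrow's clutch for compound versus DMSO, with and without ablation, aiming for about ten fish per group. Wash out metronidazole and confirm comparable ablation before randomizing to treatment. House fish individually and image the same cells before ablation and at 8 dpf, adding 6 dpf if you can. If two-photon is available, image a few fish per group both ways, and use it for lengths if it fills in breaks. Otherwise, treat post-ablation lengths as lower bounds.

Protection predicts that more of the original sheaths survive despite similar axon loss. Extra length in unablated fish indicates growth promotion, though both could occur. If time is tight, keep all four groups and image only the endpoint.

For lab meeting, I'd say, "Treated fish have about 35% more traced sheath per cell, and we're testing whether that reflects preservation, growth or visibility."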